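Four hours after meeting their ligand, T cells with a sensitive receptor can carry much more of the marker CD69 than cells with a poor one. By twenty hours the two may be indistinguishable, because the leaders have reached a plateau and the stragglers have joined them.

Formulation chemists can lose a difference in under an hour. When they digest certain lipid-based medicines in a vessel, drug leaves the aqueous phase within minutes and later partly returns, possibly as the fluid regains its capacity to hold it. In each case the contrast is greatest early, and an endpoint records only what survives of it.

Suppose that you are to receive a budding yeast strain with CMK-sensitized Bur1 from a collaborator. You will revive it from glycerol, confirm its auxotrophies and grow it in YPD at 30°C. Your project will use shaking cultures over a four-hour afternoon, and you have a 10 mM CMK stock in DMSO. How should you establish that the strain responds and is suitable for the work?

Substrate phosphorylation can behave like the aqueous drug, falling quickly and partly rebounding by 60–90 minutes. Growth then resembles the overnight marker, hiding the early gap. The probable cause is continued kinase production as available CMK declines. You could wrongly fail the strain, or later mistake recovered cells for inhibited ones. Since labs have had differing results, check both formats.

1. Add stock at 1:1,000 to cooled YPD agar for 10 µM CMK. Pour controls with 0.1% DMSO.
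2. Spot matched threefold dilutions of strain and parent, down to separate colonies.
3. Score after two to three days, since inhibition can persist on agar. Only the sensitized strain should fail on CMK.
4. Give a log-phase culture 20 µM CMK. Blot Rpb1 linker phosphorylation beforehand, at 15 minutes and through 90 minutes.
5. For longer experiments, try redosing every 20–30 minutes, treat the parent identically, and verify by blot.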